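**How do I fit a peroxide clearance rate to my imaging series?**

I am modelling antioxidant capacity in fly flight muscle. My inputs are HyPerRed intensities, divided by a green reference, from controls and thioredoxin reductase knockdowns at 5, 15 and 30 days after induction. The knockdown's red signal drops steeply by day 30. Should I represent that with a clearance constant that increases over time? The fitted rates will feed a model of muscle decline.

**Best answer:** Hold off on that term, because it could turn sensor loss into apparent peroxide clearance. Long-running redox disruption can make a protein sensor go dark even while the tissue is oxidatively stressed. Controls may fade much less, so normalizing to them won't repair the series. Your green reference can't rescue a numerator near background either.

Decide which points qualify for fitting:

1. Measure sensorless muscle at each age to establish background.
2. Challenge both genotypes at each age with 600 µM peroxide, then 10 mM pyruvate. Look for a rise and then a fall. These amounts come from permeabilized larval tissue and may need adjusting.
3. Fit only ages where both groups are visible and responsive. List dark samples per genotype as unmeasurable, and never enter them as zeros.
4. Stain fixed day-30 muscle for 4-hydroxynonenal, relative to a structural stain unaffected by genotype. Treat this as a separate damage variable, since it gives no peroxide concentration.

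This kind of fading is sparsely documented and its timing is unknown, so step 2 is how you learn whether it affects your muscle.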